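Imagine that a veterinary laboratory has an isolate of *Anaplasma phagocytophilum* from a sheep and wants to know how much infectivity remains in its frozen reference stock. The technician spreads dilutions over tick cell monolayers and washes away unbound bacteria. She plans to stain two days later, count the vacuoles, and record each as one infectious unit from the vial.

Her arithmetic works only while every vacuole keeps its contents. Once release starts, original vacuoles disappear and new ones arise. In mammalian RF/6A cells, this begins around 18 hours and can leave counts severalfold low, so we block it with 105 µM chloramphenicol at 16 hours. That schedule is not established for tick cells. She should transfer hourly supernatants to fresh cultures to find when progeny emerge, then add the drug about two hours before that point in her titration. She keeps it on until fixation and confirms that the vacuoles stayed full.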